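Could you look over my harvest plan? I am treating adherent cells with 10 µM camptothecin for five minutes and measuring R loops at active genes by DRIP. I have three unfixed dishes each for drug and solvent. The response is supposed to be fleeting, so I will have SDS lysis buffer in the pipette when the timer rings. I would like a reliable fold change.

Put a resealing step ahead of that buffer. When the timer rings, aspirate, rinse with warm PBS, and return all six dishes to the incubator in drug-free medium for 15 minutes. Then lyse.

At the end of your pulse, Top1 is still trapped on cut DNA. Denaturing it then makes those nicks permanent, and nearby hybrids apparently unravel during purification. Solvent dishes largely escape this, so a real rise can shrink or vanish. The interval is only a starting point, so check it against an extra pair of dishes lysed instantly.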